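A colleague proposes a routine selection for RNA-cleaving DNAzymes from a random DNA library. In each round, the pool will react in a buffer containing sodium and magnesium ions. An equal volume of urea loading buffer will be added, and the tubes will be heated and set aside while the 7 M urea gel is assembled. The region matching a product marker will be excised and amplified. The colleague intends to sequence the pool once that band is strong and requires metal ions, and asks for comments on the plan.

The step to change is the one between reaction and gel. As written, it rewards any strand that reaches the product position, whether or not it has been cut. Some guanine-rich DNAs fold in the presence of cations, plausibly into quadruplexes, and 7 M urea does not undo the fold. About 25 to 50 mM sodium with 5 mM magnesium in the sample is sufficient. Heating opens these strands, but they start folding again within minutes while the tubes wait. They then run ahead of their true length, get excised and amplified, and can come to dominate the library. A strong, metal-dependent band is therefore no proof of a catalyst.

Each round should instead go as follows.

1. Assemble the gel before preparing the samples.
2. Chelate the magnesium with EDTA, and recover the DNA by ethanol precipitation.
3. Take up the pellet in 7 M urea loading buffer that has no salt added.
4. Give it five minutes at 90 °C and transfer it directly to the well.

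Two checks belong before sequencing. For the first, run the two halves of a single reaction next to size markers, one prepared by the original method and one by the revised method. Signal that shifts from the product position back to full length in the revised lane is a sign of folding. For the second, place distinguishable labels on either side of the cleavage site and look for two fragments, each bearing only its own label. Both labels in one fast band mean the strand is still whole.

Samples of the early pools should be kept. If the band turns out to consist of whole strands, that pool should go no further, and repeating the selection from an early sample with the revised preparation may recover it. If both fragments are present, the selection can continue with the same precautions.

I recommend approving the plan once desalting and immediate loading are written into every round.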